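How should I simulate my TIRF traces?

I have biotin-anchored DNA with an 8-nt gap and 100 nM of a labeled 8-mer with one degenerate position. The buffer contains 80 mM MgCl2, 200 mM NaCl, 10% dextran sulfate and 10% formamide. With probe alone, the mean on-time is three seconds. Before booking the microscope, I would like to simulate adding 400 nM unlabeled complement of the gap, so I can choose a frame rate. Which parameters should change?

The natural first attempt is to lower the arrival rate and leave the on-time at three seconds, as though the competitor could only take empty gaps. That may leave your camera running too slowly. Under your conditions, expect on-times to drop markedly as well, despite the lack of a toehold. Displacement is plausible, although preventing unresolved rebinding would look similar.

Get the inputs from a short pilot:

1. Record at 0, 100, 200, 400 and 600 nM competitor. Repeat with a single-mismatch version, which should suppress binding far less.
2. Fit each on-time distribution. If it has two components, weight their lifetimes by population to get the mean τ.
3. Try 1/τ = 1/τ₀ + kC, where C is competitor concentration. Fit k yourself, since toehold-free rates from long duplexes can be far too slow.
4. Measure arrivals separately, repeat with shorter exposures, and finish without competitor to confirm the sites survived.

Simulate with both measured quantities, allowing several frames per shortened event. Not every lab finds the same behavior, so keep your three seconds if the pilot shows no change.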